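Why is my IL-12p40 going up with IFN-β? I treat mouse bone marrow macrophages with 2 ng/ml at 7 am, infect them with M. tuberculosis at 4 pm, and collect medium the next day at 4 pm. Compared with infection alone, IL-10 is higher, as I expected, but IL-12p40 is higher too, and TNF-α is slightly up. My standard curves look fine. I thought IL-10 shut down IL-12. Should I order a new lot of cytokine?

Keep the vial for now. Your cells get a nine-hour head start, and that pattern is expected after 8–12 h of pretreatment. The suppression you have in mind occurs when IFN-β arrives within about two hours before infection. IL-10 increases either way, so it does not tell you where p40 will go. Early exposure may prime the cells, although that mechanism is unproven.

The reversal has not been widely tested, so check it with your current lot. Dose separate wells at 12, 8, 4, 2 and 0 h before one shared infection, keep washes consistent, and collect everything 24 h after infecting. Divide each cytokine concentration by its matched infection-only value, then repeat with fresh cells.

If the p40 ratio is well below one with simultaneous addition and above one with long leads, timing explains your result. If simultaneous addition fails to suppress, troubleshoot before claiming a reversal.

Also, report the result specifically as p40. Bioactive IL-12p70 can remain barely detectable even when p40 increases.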